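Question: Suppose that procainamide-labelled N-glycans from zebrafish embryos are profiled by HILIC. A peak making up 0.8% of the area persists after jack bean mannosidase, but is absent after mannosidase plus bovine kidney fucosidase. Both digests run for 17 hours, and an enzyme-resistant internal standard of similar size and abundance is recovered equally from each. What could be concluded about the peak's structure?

Model answer: Loss of a small peak during clean-up is the obvious concern, but equal recovery of the standard argues against it.

The inference to fucose assumes that adding a product adds only the activity on its label. Manufacture leaves other properties uncontrolled, so an effect may belong to the particular preparation. For example, medium from blood cells treated with alpha-1-antitrypsin dampens an inflammatory signal with some commercial products and hardly at all with others. A thiol freed during purification probably explains it.

Here, the digest shows only that something in the fucosidase vial made the peak go. Core fucose would not explain the earlier resistance to mannosidase, whereas a terminal GlcNAc would. Removing that cap would allow trimming to Man1GlcNAc2, and a glycan with no fucose would be scored as having it.

Fucosylation is therefore not established. The kidney enzyme can contain up to about 0.2% β-N-acetylglucosaminidase, a probable cause of such losses in overnight combined digests, though this needs testing for the present sample. A fresh aliquot should receive glucosaminidase alone, which should shift a GlcNAc-terminated peak earlier. Mass spectrometry should then distinguish fucose (146.06 Da) from extra GlcNAc (203.08 Da), or reveal both. Meanwhile, report the peak as "mannosidase-resistant, possibly GlcNAc-terminated" and omit it from the fucosylated fraction.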